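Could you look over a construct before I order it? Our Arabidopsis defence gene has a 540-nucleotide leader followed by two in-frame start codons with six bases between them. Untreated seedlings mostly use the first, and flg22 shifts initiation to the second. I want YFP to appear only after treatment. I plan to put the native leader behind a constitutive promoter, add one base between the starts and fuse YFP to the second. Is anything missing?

Your plants will probably glow at rest. The extra base diverts ribosomes that initiate at the first start, but those that scan past it still make YFP.

Keep the whole leader and the frameshift, and make two more changes together, since either alone can leak. Put a strong Kozak context immediately before the first start, adenine-rich with a purine at −3. Then add 15 nucleotides between the starts, such as five histidine codons. Your gap becomes 6 + 1 + 15 = 22, which correctly is not divisible by three. Induction can survive both the stronger start and the loss of the native coding region.

Check that the junction adds no start codon and that the first start's frame has no stop before YFP, which could permit reinitiation.

This recipe rests on one leader, so test it beside frameshift-only, context-only and spacer-only versions, with and without flg22, using in-frame counterparts as positive controls. Check background by immunoblot, and confirm that YFP protein rises while its mRNA does not.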